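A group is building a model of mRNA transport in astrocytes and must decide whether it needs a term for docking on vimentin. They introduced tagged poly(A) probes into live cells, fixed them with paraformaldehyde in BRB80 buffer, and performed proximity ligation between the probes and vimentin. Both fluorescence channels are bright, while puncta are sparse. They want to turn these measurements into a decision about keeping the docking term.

Let C be true contacts, V probe volume and e the detection efficiency. Ignoring background, puncta number N = eC, so N/V = e(C/V). Sparse puncta therefore mean few contacts or low efficiency. Paraformaldehyde, even in BRB80, can lower e without changing V or vimentin staining, so neither normalization nor inspection exposes the loss.

Since the probes hybridize beforehand, fix sister cultures for vimentin, using methanol for 10 minutes and acetone for 2. With V preserved and untagged-probe background subtracted, the ratio of N/V between fixatives estimates relative efficiency. Its size is poorly established, so measure it before discarding docking.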